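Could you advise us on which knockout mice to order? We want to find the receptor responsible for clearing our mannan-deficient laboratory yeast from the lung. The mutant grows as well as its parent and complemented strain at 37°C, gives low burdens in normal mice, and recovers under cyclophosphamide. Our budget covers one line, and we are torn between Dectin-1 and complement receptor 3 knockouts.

Hold the order until you know that immunity explains the deficit. Your mutant might fail near 38°C, which mice approach each night, and cyclophosphamide can lower their temperature by about a degree. In that case, neither knockout may help.

1. Compare all three strains in liquid and on agar at their routine temperature and 36, 37, 38 and 39°C, checked by probe to ±0.2°C.

2. Calculate mutant growth rate over parent growth rate in at least three independent runs. Look for a drop that complementation reverses.

3. Log core temperatures around the clock under drug and vehicle. If relative growth and viability hold steady across those readings, cooling is unlikely and the receptor search is reasonable.

4. Otherwise, warm treated mice to control temperatures and recalculate the parent-minus-mutant gap in mean log10 burden.

If warming restores the gap, spend the money studying the growth defect. If rescue survives, use verified cell depletions that leave temperature unchanged to guide your choice. Rescue through cooling has only limited support so far, but the initial plates cost very little.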